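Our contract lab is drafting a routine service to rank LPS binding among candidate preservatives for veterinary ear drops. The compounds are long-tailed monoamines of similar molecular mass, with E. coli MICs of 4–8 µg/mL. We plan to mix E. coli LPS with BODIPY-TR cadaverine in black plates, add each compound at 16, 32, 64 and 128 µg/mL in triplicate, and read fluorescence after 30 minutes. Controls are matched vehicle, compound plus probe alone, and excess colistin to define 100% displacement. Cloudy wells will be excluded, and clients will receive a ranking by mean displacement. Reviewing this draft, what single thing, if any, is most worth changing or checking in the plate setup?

The reader registers the brightening of BODIPY-TR cadaverine as it leaves its quenched state on LPS. Competition for lipid A produces that, but so can anything that disperses LPS aggregates or moves the probe into a different hydrophobic environment.

Intrinsic fluorescence, direct quenching and solvent effects are covered by your vehicle and compound-plus-probe wells, and excluding cloudy wells deals with gross precipitation. Similar molecular masses mean that dosing by weight will hardly distort the order.

The harder problem is that long-tailed monoamines are cationic surfactants. Assuming masses of around 250, your series spans roughly 65 to 500 µM, probably a large excess over the LPS binding sites in a typical assay. At those levels the compounds may break up LPS and form mixed micelles with it, even below their own critical micelle concentrations. Such wells can be perfectly clear, and the compound-plus-probe control cannot reproduce the effect because it contains no LPS. Colistin sets the top of the scale without showing how another compound reached it.

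Even with purely competitive binding, the probe can only be released once. Your lowest dose is already two to four times the MIC, and although MIC does not fix LPS affinity, all four doses could well lie on the plateau. Strong and moderate binders would then look alike, and a ranking by mean displacement would reflect noise or detergency, however tight the triplicates were.

The concentration range is therefore the thing to change, because as drafted it carries a real risk of giving clients a reproducible ranking that says little about binding. Extend the twofold series down to about 0.25 µg/mL, or lower if needed to reach baseline, and rank by the concentration giving half-maximal displacement on the rising part of each curve.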